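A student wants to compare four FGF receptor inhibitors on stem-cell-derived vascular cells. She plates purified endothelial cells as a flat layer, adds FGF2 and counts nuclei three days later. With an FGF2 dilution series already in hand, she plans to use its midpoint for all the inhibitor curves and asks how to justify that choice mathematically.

Counts arise from baseline survival plus growth stimulated by added ligand, approximately N = B + A × L/(K + L), where B is baseline, A is maximal gain, L is dose and K is the half-maximal dose. Sensitivity to fractional changes in L is A × K × L/(K + L)², which peaks at L = K.

This argument fails in differentiating spheroids, where networks form unaided and supplements chiefly redirect their assembly. Her purified monolayer has no such alternative route. She should fit K, hold FGF2 there and compare inhibitor IC50 values as planned.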